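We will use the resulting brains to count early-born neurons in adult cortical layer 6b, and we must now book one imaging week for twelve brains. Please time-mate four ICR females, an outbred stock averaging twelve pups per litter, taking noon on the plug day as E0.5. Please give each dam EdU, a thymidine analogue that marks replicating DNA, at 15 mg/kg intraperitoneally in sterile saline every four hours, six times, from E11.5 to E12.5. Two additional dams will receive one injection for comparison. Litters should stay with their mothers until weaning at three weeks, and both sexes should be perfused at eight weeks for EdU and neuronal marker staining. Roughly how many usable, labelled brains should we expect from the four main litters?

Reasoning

Four litters of twelve would be 48 pups, or about 35 after allowing for unproductive plugs and ordinary losses. That would comfortably fill twelve imaging slots, provided the labelling leaves the animals healthy.

The timing suits us, since layer 6b neurons are born around E11.5 to E12.5. Dilution is also a minor concern, because neurons that leave the cell cycle soon after labelling keep their EdU into adulthood. Six small saline injections add handling stress, but ICR dams are robust, and that alone should not cost us whole litters.

The accumulated exposure is harder to dismiss. Repeated labelling schedules come from tritiated thymidine and BrdU work, often with embryos collected within hours, whereas we need eight weeks of postnatal survival. EdU is more toxic than BrdU once incorporated, provoking DNA damage responses, arrest and death as cells attempt further rounds of replication. Each 15 mg/kg dose is modest, but six deliver 90 mg/kg over twenty hours. Embryonic cycles at this age last roughly ten hours, with S phase taking four or more, so dosing every four hours catches nearly every dividing cell, often in two successive cycles. A single pulse spares many cells that can compensate for losses. Our schedule leaves almost no such reserve in the brain, liver, blood or other growing organs.

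The resulting risk is resorption, stillbirth or early pup death, even if the dams look well. Large litters offer little protection because every embryo shares the exposure, so the four litters could fail together. Any survivors might also have altered cortical neuron numbers, which is precisely what we want to count.

For planning, we should expect close to zero usable brains from the main litters, perhaps a handful. Falling short of twelve seems more likely than not, though the toxic threshold is uncertain. We should first take one repeatedly dosed litter through weaning alongside the single-injection litters, and book the imaging week only once we have twelve healthy, labelled animals.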